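Detergent is supposed to let antibodies into a specimen. In cultured cysts of the parasite Toxoplasma, however, keeping it in every buffer can strip a protein from the rim of older cysts, so that the protein seems to move inward with age. A brief pulse leaves it in place.

Ancient DNA suffers a comparable loss. Enzymes added to destroy unwanted by-products of sequencing preparation recognise the base uracil, which is also the damage that marks DNA as old. That signature can vanish from one end of the molecules while yields look normal. The chemistry differs, but both preparations erase evidence and leave a convincing sample.

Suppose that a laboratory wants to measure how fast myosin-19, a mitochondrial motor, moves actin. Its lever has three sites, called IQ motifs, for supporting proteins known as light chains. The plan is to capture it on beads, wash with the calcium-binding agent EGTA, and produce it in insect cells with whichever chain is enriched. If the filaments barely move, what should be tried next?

The ingredients were chosen from what survived a cleanup. Washing removes contaminants, but like the detergent and enzymes, it can take wanted material too. Here the tightly bound regulatory light chain remains, while calmodulin probably washes away, making an incomplete motor look like a feeble one.

Such a pulldown can miss calmodulin entirely, although it appears to occupy two of the three working sites even without calcium. Unlike destroyed uracil, it can be put back. Repeat the capture in 1 mM calcium beside 1 mM EGTA, then titrate both chains into calcium-free motility assays, separately and together, taking calmodulin up to 10 µM. Extra regulatory chain can slow the rescued motor, so supply it only by coexpression and keep saturating calmodulin in the buffer.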